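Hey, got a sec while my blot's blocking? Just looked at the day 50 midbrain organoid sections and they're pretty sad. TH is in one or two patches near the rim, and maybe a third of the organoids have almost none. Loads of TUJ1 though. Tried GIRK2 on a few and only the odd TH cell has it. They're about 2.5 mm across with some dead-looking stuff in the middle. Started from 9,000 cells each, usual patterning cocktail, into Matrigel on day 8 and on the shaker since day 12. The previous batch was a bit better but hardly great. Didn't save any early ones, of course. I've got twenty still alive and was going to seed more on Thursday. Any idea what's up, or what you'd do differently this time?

My bet is that early patterning is off, since plenty of TUJ1 with patchy TH suggests you've made neurons of the wrong regional identity. The dead core is probably hypoxia, which adds to the problem, and GIRK2 can still be sparse at day 50.

Stain spare sections for FOXA2, LMX1A and OTX2 before Thursday. Little FOXA2 points to weak ventralization, while FOXA2 without the other two suggests too much CHIR. If all three are widespread, check EN1 before blaming survival or maturation, since midbrain identity can still be incomplete.

For the new batch, I'd do the following:

1. Use fresh patterning stocks and try CHIR at 0.75, 1 and 1.25 times your usual dose, because the window is narrow. Add an arm with double the hedgehog agonist, started by day 1.
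2. Seed about 3,000 cells each to limit core death, keeping a 9,000-cell control.
3. Fix five per condition around day 14, and continue those with roughly 70% FOXA2/LMX1A overlap and clear EN1.

If none passes, optimize in monolayer and aggregate day 16 progenitors. If only EN1 stays low there, revisit CHIR and FGF8, and test keeping purmorphamine on throughout patterning, since stopping early may limit EN1.

Keep ten of your survivors until day 70 with BDNF, GDNF, ascorbate and cAMP, halving or slicing them to improve oxygenation. Use the rest for staining and qPCR now, since extra time won't correct their identity.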